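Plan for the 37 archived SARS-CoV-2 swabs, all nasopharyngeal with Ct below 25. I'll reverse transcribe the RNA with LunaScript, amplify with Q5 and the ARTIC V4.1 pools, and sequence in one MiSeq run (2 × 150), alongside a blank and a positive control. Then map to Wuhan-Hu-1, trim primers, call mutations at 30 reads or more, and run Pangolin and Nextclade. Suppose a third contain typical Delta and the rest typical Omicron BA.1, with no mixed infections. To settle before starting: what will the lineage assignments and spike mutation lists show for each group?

If the spike lists came out wrong despite good controls, the likeliest source would be the multiplex PCR. A variant mutation under a primer could suppress an amplicon, while an ancestral positive control amplified perfectly and the blank stayed clean. Mutations in that interval would then go uncalled. However, V4 redesigned the primers that performed poorly on Delta, and V4.1 added primers specifically for BA.1. With Ct below 25 and roughly several hundred thousand read pairs per sample on a standard run, even an amplicon at a tenth of average depth should clear 30 reads. Occasional gaps remain possible, but systematic loss is unlikely, and changing a lineage call would require losing many defining sites.

The other step such a control would not test is alignment around variant indels. The BA.1 changes at spike 142–145 and 211–214 can be clipped or represented in different ways. This could alter a few list entries, but not the lineage. Those regions merit inspection, and positions below 30 reads should be masked rather than filled with reference sequence.

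The expected result is therefore correct assignments and essentially complete spike lists, assuming the usual fragmentation of the roughly 400-base amplicons for 150-base reads. About 12 samples should be B.1.617.2 or AY sublineages (Nextclade 21A, 21I or 21J), with T19R, G142D, E156G/Δ157–158, L452R, T478K, D614G, P681R and D950N, often with T95I. About 25 should be BA.1 or its sublineages (21K), with A67V, Δ69–70, T95I, G142D/Δ143–145, Δ211/L212I, ins214EPE, G339D, S371L, S373P, S375F, K417N, N440K, G446S, S477N, T478K, E484A, Q493R, G496S, Q498R, N501Y, Y505H, T547K, D614G, H655Y, N679K, P681H, N764K, D796Y, N856K, Q954H, N969K and L981F, plus R346K in BA.1.1.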